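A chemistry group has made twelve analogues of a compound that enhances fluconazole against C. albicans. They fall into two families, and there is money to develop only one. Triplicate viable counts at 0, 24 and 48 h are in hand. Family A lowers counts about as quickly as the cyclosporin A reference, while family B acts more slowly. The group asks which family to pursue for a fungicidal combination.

Choosing family A now would mistake speed for durability and could commit the budget to compounds whose survivors grow back.

**1. Why does matching cyclosporin not settle the choice?**

Fluconazole plus cyclosporin can kill well initially yet allow proliferation by 72 h. Other partners that start equally well keep counts down. Either family could follow either course, and the evidence is too sparse to predict which.

**2. What should the group measure before deciding?**

They should rerun the analogues from 10⁵ CFU/ml, with untreated and single-drug controls, and count daily through 72 h. Washed cells go on drug-free agar, both diluted and as 100 µl undiluted. Each analogue scores log₁₀(starting count/72 h count). Its rebound, log₁₀(72 h count/lowest count), reveals recovery if it exceeds replicate variation.

**3. How do those scores select a family?**

They should favour the family with consistently higher scores, looking for at least three logs, even if it starts slowly. If both fall below detection, they should retest at lower doses. Activity in animals remains a separate question.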